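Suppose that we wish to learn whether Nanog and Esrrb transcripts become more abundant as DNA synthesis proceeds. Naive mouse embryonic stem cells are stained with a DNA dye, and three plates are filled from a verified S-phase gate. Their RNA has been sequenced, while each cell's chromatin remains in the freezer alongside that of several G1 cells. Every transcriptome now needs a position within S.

The usual first move is Seurat's default phase scoring. Expect it to call over half of these cells G1, its fallback when both scores are negative, with occasional S and G2/M labels marking early and late S. Keep the cells called G1, and sequence the frozen DNA. Normalize binned counts to the true G1 controls, call replication with a two-state hidden Markov model, and compute each cell's percentage of bins replicated. For cells between 10% and 90%, fit smooth curves of log expression against that percentage. Take your markers from these fits, because another system's list seldom carries over.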